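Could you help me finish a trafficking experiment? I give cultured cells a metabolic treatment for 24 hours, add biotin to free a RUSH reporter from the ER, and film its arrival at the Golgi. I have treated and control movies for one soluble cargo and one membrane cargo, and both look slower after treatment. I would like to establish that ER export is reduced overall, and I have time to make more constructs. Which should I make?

A quick conclusion could blame export for time spent taking up biotin or leaving the hook. Every RUSH construct shares those steps, so spend your cloning time on different mechanisms.

1. Make a fluorescent secretory cargo fused to self-aggregating mutant FKBP. Free it with 50 µM synthetic FKBP ligand (SLF).
2. Knock a SNAP-tag into the native ERGIC-53 locus, giving you a cargo with no trigger.
3. Run both beside RUSH in untreated cells and after 2 and 24 hours of treatment. Supply triggers in each condition's medium, and begin with about 20 cells per condition in three independent experiments.
4. For released cargoes, record Golgi intensity every minute, scale it from baseline to peak, and fit 1 − exp(−kt). For ERGIC-53, image every few seconds and compare the initial brightening slopes of new peripheral puncta. This is a proxy, because the protein also recycles.
5. Give each assay its own treated-to-control ratio and confidence interval.

Claim an overall reduction only if all three slow. If the delay is confined to RUSH, describe it as specific to those cargoes or that assay.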